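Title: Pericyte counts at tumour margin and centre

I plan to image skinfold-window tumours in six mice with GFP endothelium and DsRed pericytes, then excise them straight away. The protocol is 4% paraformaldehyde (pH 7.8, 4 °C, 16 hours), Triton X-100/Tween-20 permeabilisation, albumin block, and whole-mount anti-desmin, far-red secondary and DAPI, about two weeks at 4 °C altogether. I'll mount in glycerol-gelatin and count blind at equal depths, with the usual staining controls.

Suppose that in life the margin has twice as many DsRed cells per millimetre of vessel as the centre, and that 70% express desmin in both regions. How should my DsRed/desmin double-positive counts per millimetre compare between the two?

Let's start with what a cell needs in order to be counted: it must keep its DsRed, take up the desmin stain, and sit on a vessel whose length we can measure.

We might first worry that fixation and two weeks of staining will extinguish the fluorescent proteins. Paraformaldehyde can dim them, but their chromophores are sheltered inside stable protein barrels, and the serious threats are acid, organic solvents and strong heat. Here we have cold, slightly alkaline fixation, mild detergents and an aqueous mount. Crosslinking also holds the proteins in place when we permeabilise. To distort the comparison, dimming would have to push many cells below detection, and do so more in one region. Even halving the brightness should leave well-labelled cells countable, and both regions receive the same treatment. The same reasoning covers the GFP we use for vessel length.

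Next we can ask whether the antibody reaches both regions equally. If we missed half the desmin-positive cells in the centre alone, a twofold difference would look fourfold. But in a whole mount the antibody diffuses in from the surfaces, so poor central perfusion in life doesn't matter. With long incubations, permeabilised tissue and counts at equal depths below the surface, a bias of that size is unlikely.

Now we can put in the numbers. If the centre has N DsRed cells per millimetre, the margin has 2N. Taking 70% of each gives 0.7N and 1.4N, so the desmin fraction cancels. We should expect about twice as many double-positive cells per millimetre at the margin as at the centre, with each count near 70% of its DsRed density in life. For example, 20 and 10 DsRed cells per millimetre would give about 14 and 7 double positives.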